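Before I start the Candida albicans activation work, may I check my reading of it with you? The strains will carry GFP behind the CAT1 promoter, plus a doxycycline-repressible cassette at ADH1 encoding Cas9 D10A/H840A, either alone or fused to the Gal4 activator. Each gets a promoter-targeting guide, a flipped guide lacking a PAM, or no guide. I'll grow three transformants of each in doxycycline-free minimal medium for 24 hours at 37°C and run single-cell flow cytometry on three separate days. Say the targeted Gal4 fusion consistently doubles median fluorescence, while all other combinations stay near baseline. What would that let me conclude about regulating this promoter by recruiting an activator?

You could conclude that recruiting the Gal4 activator to that site is sufficient to raise expression from the CAT1 promoter about twofold, as read by GFP under your growth conditions.

I get there by asking what each control removes. The fusion does nothing with no guide or the flipped guide, so simply expressing it isn't enough, and it has to be targeted. Cas9 alone does nothing with the working guide, so occupying the site isn't enough either, and the activator is needed.

Might residual cutting be damaging or mutating the promoter? D10A and H840A disable the RuvC and HNH nuclease domains respectively, so I wouldn't expect meaningful cleavage. Besides, the unfused protein has the same mutations and the same guide, so any damage should affect those strains too, and they stay at baseline. Cutting doesn't explain your pattern.

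Agreement across three transformants and three days makes a clonal quirk or one odd run unlikely, and a doubled median is well within what flow cytometry resolves. I'd go ahead as planned.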